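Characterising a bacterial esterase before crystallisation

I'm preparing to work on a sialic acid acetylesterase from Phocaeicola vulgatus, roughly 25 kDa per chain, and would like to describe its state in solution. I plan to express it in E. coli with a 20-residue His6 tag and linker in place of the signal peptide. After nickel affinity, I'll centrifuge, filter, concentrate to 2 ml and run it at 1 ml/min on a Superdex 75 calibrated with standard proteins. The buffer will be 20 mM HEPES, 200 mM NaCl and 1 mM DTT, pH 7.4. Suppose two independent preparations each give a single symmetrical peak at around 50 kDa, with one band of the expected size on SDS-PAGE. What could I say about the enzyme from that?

A peak at about 50 kDa is twice the chain mass, within the useful range of Superdex 75, and the single SDS-PAGE band argues against a partner of a different size. The 200 mM NaCl limits ionic interactions with the resin, and DTT makes an accidental disulfide-linked pair unlikely.

Elution depends on shape as well as mass, so could this be an extended monomer? It would need a hydrodynamic radius roughly a quarter larger than a globular protein of the same mass, implying marked elongation or disorder. Esterases of this size are normally compact, single-domain proteins. A flexible 20-residue tag might add several kilodaltons to the apparent mass, but is very unlikely to double it. Symmetrical peaks from two preparations also point to one reproducible, predominant species.

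You can say that the enzyme is pure and homogeneous by these methods and behaves as a homodimer in this buffer, with an apparent mass of about 50 kDa by size-exclusion chromatography. That is good material to take into crystallisation trials.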